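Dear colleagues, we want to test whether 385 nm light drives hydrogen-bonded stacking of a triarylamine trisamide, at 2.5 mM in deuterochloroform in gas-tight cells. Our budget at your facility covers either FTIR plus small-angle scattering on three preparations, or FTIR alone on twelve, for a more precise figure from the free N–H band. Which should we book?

Evaporation under the lamp is most people's first concern, but your cells take care of that.

What catches my eye is that the second option relies on a signal with more than one possible source. Credit it all to one and you overestimate, however often you repeat the measurement. Cell biologists meet this when they score non-infectious virus-like particles by pelleted protein: a mutant that makes no recognisable particles can give a strong band, probably because protein on membrane fragments sediments too.

Lost free N–H absorbance is your pellet, and photo-oxidised material contributes to it. A few percent of radical cations can change the spectra of several times as many molecules, apparently through mixed-valence association. Twelve preparations could agree beautifully on stacking that isn't there.

Book the first option, since free N–H loss after irradiation only sets an upper limit on bonding. Bring dark controls matched for age and temperature, and irradiate here, because the radicals decay. We won't count the red-shifted bands near 3200 and 1566 cm⁻¹, which belong to oxidised species. We will call it stacking only if 3290 and 1655 cm⁻¹ grow beyond the controls and the scattering supports it.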